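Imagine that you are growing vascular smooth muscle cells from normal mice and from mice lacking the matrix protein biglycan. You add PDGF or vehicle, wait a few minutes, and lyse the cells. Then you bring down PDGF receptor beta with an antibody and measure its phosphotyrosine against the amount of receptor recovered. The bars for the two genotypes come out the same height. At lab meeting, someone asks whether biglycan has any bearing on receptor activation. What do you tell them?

A lysate contains receptors from every part of the cell, but your ligand could only touch those on the surface. And a cell missing a matrix protein may display more or fewer of them while keeping the same total. Suppose half as many are exposed and each is phosphorylated twice as strongly. Your bars would match perfectly.

So tell them you need one more measurement. Next time, plate additional dishes and give them no PDGF, since activated receptors get internalized. Tag the intact cells with a biotin reagent that cannot enter, quench it, lyse, and pull down with streptavidin. Blot, and divide your receptor by a surface protein that is constant across genotypes. Call that S. Call your vehicle-corrected phosphorylation ratio R, and your input receptor T. Set wild type to one and calculate R times T over S for every replicate.

Show that number together with R and S. It is only an index, and the supporting evidence is narrow, so put biglycan back and see whether any changes in surface abundance and activation reverse.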